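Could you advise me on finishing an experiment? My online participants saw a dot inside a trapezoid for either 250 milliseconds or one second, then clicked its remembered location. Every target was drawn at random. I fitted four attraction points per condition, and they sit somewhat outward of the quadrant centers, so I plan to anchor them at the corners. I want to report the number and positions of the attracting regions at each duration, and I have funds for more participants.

Spend the funds on transmission chains. Both conditions gave four because you specified four, and corner anchors would leave that untested. Extra regions along the sides would be absorbed into your existing points.

For each duration, launch about 500 chains from uniform positions. Use a one-second retention interval and jitter the trapezoid's placement before the click. Make that click the next target, always for somebody new to the chain. Around 20 links should let the weak common biases build up, but keep going if the distribution has not stabilized.

Blur the endpoints with a Gaussian about 0.025 of image size wide, using the same width for both conditions. Compare the entire maps, including how strong and stretched the concentrations near sides and vertices are. Trust only peaks that recur in each half of the chains and at other widths. Before calling them attractors, verify that adjacent targets produce similarly directed errors more often than chance.

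Expect a simpler map at 250 milliseconds. Give each duration its own count, with the smoothing stated.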